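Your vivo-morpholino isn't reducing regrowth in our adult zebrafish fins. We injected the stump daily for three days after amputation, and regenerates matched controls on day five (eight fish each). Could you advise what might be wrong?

The likeliest problem is too little oligo reaching the blastema, although unchanged regrowth alone can't confirm that. Check knockdown in the distal regenerate 24 hours after dosing, using RT-PCR for a splice blocker or an antibody for a translation blocker.

1. If knockdown is weak, inject each ray's blastema at two to three days after amputation, titrating the dose upward. Treat one lobe and give the other a control oligo. Electroporating a fluorescein-tagged standard morpholino is an established fallback.

2. If knockdown is absent, also sequence your strain's target site and check the stock for precipitate.

3. If knockdown is good, measure daily, since regrowth can catch up by day five. Existing protein also takes time to decay, so if yours is present before amputation and acts early, try starting a day or so before cutting. The lead needed is uncertain, so stain for it at amputation. If there's still no difference, consider a compensating paralogue or a dispensable gene.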